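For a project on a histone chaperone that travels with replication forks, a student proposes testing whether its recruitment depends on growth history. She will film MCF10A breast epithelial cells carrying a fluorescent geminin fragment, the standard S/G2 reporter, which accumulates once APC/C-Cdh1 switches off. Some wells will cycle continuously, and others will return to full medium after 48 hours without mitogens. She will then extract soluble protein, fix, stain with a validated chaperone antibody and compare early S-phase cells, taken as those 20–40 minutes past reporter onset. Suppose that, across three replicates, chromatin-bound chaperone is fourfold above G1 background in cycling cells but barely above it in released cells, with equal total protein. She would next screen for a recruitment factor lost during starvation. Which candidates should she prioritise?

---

Before picking candidates, let's ask whether these two groups of cells offer the chaperone the same thing to bind. Starvation could have depleted the chaperone itself, but total protein is equal, so that goes. A failed stain or overly harsh extraction seems unlikely too, since the same procedure gives a clear signal in cycling cells across three replicates.

That leaves the staging. Both groups are 20–40 minutes past reporter onset, but the reporter tells us that APC/C-Cdh1 has switched off, whereas the chaperone needs replication forks. Those events are close together in cycling cells. Need they be equally close after two days without mitogens?

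Released cells might make the reporter more slowly, so that it becomes visible late. On its own, though, that would put them further into S phase, with plenty of forks, so it explains the missing signal poorly. The opposite offset is more troubling. Cycling cells inherit much of their replication machinery, while quiescent cells must rebuild it and license their origins afresh. They could switch off Cdh1 and then take longer to fire origins, or initially fire fewer. With such a narrow window, a lag of just half an hour could mean she is comparing replicating cells with cells that have barely started. That would give near-G1 binding with normal total protein, in every replicate.

I can't tell from these data that the lag exists, but it is plausible enough that I wouldn't spend a screen on the result. Her hits might simply be things that hasten S-phase entry.

I'd have her repeat the experiment with a co-stain for extraction-resistant PCNA, as a measure of fork abundance, including cells up to a few hours past reporter onset. She can then plot bound chaperone against bound PCNA, cell by cell. If both histories fall on one curve, as I think more likely, recruitment is normal and the forks are late or few. If released cells carry less chaperone at the same PCNA level, she has a defect worth screening. Until then, she should prioritise no candidates.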